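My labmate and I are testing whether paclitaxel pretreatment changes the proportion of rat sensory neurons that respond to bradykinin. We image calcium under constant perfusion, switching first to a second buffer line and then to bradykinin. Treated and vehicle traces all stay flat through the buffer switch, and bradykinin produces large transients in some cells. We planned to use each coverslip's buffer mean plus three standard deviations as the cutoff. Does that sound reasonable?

A buffer control estimates noise only as long as the cells do not actually respond to it. Neurons exposed to chemotherapy drugs sometimes do respond, because delivering liquid can stimulate them mechanically. Even a small minority of such cells widens the standard deviation enough to make real agonist responses fall below the cutoff. One would then hold the cutoff at or below a preset noise limit and report buffer-responsive cells on their own.

You say that all traces remain flat through the buffer switch, with or without paclitaxel. There are therefore no real responses in your control to distort the calculation, and your plan is sound as written.

For each switch, measure every neuron's smoothed peak relative to the baseline just before it, using windows of equal length. On each coverslip, take the mean of the buffer values and add three times their standard deviation. Any neuron whose bradykinin value exceeds that number is a responder. Report the proportion per coverslip, and compare paclitaxel with vehicle across your independent cultures.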